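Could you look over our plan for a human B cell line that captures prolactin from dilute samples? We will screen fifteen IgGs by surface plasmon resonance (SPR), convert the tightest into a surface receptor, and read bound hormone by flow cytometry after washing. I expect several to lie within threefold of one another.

Convert that whole leading group. With insulin, an antibody roughly twofold behind by SPR can hold antigen about ten times longer on cells. This is known for one related pair on immature mouse B cells, so it may not apply to prolactin, but it warrants checking.

Gate on equal receptor levels using a Fab, titrate labeled prolactin to measure occupancy, and time its loss after adding excess unlabeled hormone. Any later prediction of capture in animals needs confirmation at 37 °C with the host's prolactin. For your line, keep the receptor that loads and retains best.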